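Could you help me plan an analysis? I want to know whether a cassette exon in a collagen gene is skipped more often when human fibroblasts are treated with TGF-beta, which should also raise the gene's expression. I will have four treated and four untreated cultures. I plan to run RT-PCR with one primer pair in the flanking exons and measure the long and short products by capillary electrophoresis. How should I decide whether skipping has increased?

The usual approach compares an exon with its gene's overall output, and it misleads on human exon arrays when IterPLIER gene signals are paired with PLIER exon signals, making induced genes appear to skip exons. You, however, are measuring both isoforms in one reaction, with no array summaries involved, so that artifact cannot arise. Keep amplification in the exponential range and convert the peaks to molar amounts. For each culture, divide the short product by the sum of both products. Compare treated with untreated cultures, and read a reproducible rise as increased skipping.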